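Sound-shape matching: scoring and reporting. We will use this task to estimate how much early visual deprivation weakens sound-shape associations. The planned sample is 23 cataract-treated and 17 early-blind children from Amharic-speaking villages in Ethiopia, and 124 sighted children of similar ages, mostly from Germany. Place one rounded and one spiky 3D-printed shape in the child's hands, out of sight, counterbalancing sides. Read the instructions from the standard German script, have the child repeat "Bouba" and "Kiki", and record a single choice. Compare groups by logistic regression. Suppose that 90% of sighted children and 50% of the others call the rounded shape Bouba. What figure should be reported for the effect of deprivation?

The script is in German, but the visually deprived children come from Amharic-speaking villages. A child who cannot follow the question will guess, giving the very 50% seen here, and repeating the two words does not demonstrate understanding. Most sighted children hear their own language, so the disadvantage falls along the comparison of interest. Culture and schooling differ along it too.

Report no figure for deprivation. The 40-percentage-point gap, an odds ratio of 9, describes the groups, but regression cannot isolate vision's contribution. To estimate that, give the instructions in Amharic, check comprehension with an unrelated touch-matching trial, and recruit sighted children of similar age and schooling from the same villages.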